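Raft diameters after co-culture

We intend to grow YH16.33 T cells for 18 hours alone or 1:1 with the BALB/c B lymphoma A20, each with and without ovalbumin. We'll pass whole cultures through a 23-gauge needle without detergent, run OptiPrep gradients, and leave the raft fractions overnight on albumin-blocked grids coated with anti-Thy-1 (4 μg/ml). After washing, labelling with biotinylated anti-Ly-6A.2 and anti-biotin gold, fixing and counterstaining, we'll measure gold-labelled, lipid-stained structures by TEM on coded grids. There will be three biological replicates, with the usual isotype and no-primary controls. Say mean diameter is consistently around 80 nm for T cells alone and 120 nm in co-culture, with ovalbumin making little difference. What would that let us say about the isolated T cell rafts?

What has to happen for us to measure a particle? It must float in the gradient, stick to anti-Thy-1 and carry gold marking Ly-6A.2.

Since we disrupt whole cultures, A20 membranes will float too, and larger A20 fragments could raise the mean. But they would need to be plentiful: even at 200 nm, they would have to make up a third of scored particles to move 80 nm to 120 nm. A20 is a B cell line lacking Thy-1, and BALB/c carries the other Ly-6 allele, so both capture and labelling select against it. If the T cell material were unchanged, we would expect about 80 nm again, perhaps with some unlabelled background.

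Could T cell fragments acquire A20 membrane during shearing? Going from 80 to 120 nm means roughly 2.25 times the area, requiring extensive fusion, whereas sheared membranes mostly reseal on themselves. That seems unlikely to dominate.

We can reasonably say that co-culture with A20 increases the mean diameter of isolated Thy-1-positive, Ly-6A.2-positive T cell rafts by about 50%, without needing added ovalbumin. This describes the isolated structures, leaving open their size in living cells and whether contact or soluble factors cause the change.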